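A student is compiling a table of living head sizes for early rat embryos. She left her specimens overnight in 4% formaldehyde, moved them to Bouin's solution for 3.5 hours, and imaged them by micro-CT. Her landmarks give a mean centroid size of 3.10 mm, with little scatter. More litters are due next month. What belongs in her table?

Such data come from soft tissue that has been chemically altered before it reaches the scanner. Bouin's shrinks it, probably by drawing out water, and because the embryos shrink together, their sizes still agree closely.

**1. What size should she enter?**

Fresh size equals measured size divided by the fraction retained. Mouse heads at embryonic day 10.5 can lose just over a quarter of their linear size on this schedule, so the customary 10–20% allowance is too small. Borrowing the mouse factor gives 3.10 / 0.735, or about 4.2 mm.

Adding back 26.5% would give only 3.9 mm, because the loss was a share of the larger, original size. No cube root is needed, since centroid size is already a length. She should list the measurement, the factor and the rounded estimate.

**2. How can she tell whether that factor suits rats?**

It rests on limited two-dimensional evidence, assumes equal shrinkage along all axes, and may not transfer, since laboratories report mixed results. She should split each new litter among candidate fixatives and count tail somites. Next she should photograph every embryo submerged in one resting position when fresh, fixed and scanned, placing identical landmarks. Mean centroid size at each step divided by the fresh mean is her own factor. Repositioning and remeasuring about ten embryos on separate days will show whether the changes exceed measurement error.

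**3. Would a gentler fixative also protect shape?**

It might not. Formaldehyde–glutaraldehyde mixtures cost only about 2–8% in size, yet a nearly full-sized head can deform when scanned in air. She should superimpose the landmarks, regress out somite stage, and find each embryo's Procrustes distance from its fresh configuration. A sensible first candidate is 4% formaldehyde with 5% glutaraldehyde, followed by an hour in iodinated contrast agent. Uncorrected values from different fixatives must be kept apart.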